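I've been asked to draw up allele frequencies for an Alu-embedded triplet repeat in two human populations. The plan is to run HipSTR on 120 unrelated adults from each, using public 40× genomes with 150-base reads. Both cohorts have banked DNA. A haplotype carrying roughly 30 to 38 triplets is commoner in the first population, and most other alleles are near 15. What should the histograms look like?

The quantity I'm tallying also affects my chance of observing it. A read gives a direct length only if it covers both ends, and the longer the stretch, the fewer starting positions allow that. A census taken this way tends to lose its largest members.

With 10 bases of anchor on each side, I'd expect about eleven spanning reads for 15 triplets but two for 38, before the Alu makes any of them hard to place. This probably explains why standard calls at such a repeat can conflict with long-read amplicons in most people with a longer normal allele. Since HipSTR often returns only the shorter one, I expect a depleted upper peak, excess homozygotes, and populations that look too alike.

Repeating only the doubtful calls won't help, as a missed allele can look clean. I'll keep the genomes for SNP haplotypes and order DNA for all 240 people. Each gets long-range PCR from unique flanks and about 3,000 nanopore reads across the repeat. Depth won't remove a basecalling offset, so both populations go through the same model, and I'll check a subset by capillary sizing before labelling any bin with an exact count.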